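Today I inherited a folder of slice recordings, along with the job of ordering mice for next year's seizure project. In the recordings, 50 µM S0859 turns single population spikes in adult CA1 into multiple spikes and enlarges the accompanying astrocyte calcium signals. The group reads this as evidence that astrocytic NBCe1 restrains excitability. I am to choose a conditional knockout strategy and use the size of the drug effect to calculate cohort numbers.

Before I calculate anything, I need to know what produced that effect. This dose can wipe out postsynaptic GABA-A responses in minutes and spare excitation. Disinhibition would give multiple spikes, and the astrocytes could simply be following the extra activity. My cohorts might then be sized for the wrong mechanism.

The block is not established in slices, so I will test ours at matching age and exposure. I need whole-cell responses to 30 µM isoguvacine in tetrodotoxin, with chloride defined and pH strongly buffered, before, during and after drug. From several voltages I can fit I = g(V − E_GABA) and set 1 − g_drug/g_baseline against vehicle rundown. If conductance is lost, I will see whether an equal gabazine block recreates both signals.

A conditional knockout remains a good test, but I will propose a pilot first, measuring pH recovery, excitability and GABA-A conductance. If deletion reproduces the effect with conductance preserved, that pilot can inform cohort numbers. My planning memo will describe the existing recordings as unable to distinguish receptor from transporter inhibition.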